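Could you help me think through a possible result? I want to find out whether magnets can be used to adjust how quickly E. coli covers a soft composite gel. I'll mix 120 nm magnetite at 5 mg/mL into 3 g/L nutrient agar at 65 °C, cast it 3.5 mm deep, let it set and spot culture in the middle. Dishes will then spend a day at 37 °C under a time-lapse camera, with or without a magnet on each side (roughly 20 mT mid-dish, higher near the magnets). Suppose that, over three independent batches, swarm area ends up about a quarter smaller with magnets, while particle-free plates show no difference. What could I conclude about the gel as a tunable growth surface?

The obvious reading is that magnets slow coverage by acting on the composite, since they do nothing on particle-free plates.

Could the particles instead be draining towards the magnets and leaving a different gel behind? That would require travel over millimetres to centimetres. Magnetite of this size tends to form clusters that lodge in the setting agar, and the pull is weakest mid-dish, where the swarm starts. Local rearrangement is plausible, but that would itself be a way for the field to tune the gel.

So the reading holds. Across three batches, applying magnets reduces the area E. coli covers in a day by about a quarter, making this formulation a magnetically adjustable growth surface.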